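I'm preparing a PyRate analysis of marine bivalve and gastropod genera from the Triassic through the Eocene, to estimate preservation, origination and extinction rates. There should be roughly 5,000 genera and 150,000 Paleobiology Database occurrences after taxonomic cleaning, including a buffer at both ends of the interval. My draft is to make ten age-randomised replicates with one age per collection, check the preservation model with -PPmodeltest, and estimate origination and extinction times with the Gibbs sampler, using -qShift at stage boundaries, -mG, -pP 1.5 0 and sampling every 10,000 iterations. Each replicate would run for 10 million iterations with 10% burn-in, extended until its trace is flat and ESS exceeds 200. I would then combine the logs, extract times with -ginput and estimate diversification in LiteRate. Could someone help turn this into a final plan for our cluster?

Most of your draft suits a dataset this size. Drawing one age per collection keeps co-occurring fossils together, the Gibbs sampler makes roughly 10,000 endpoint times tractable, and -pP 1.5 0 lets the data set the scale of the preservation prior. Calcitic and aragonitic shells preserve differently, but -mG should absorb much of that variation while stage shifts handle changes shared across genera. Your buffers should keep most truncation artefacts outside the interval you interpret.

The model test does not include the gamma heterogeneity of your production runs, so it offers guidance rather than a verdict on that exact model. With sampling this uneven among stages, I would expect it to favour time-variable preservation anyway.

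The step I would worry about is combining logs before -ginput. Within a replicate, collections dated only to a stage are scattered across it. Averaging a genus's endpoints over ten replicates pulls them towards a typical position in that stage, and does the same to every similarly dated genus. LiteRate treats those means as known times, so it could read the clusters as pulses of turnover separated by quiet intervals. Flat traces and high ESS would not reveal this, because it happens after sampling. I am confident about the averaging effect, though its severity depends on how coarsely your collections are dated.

Pooling raises a second question: how would you know that differences among replicates came from their ages? Chains trapped in different regions can each look converged, and combining them would pass the failure off as dating uncertainty. That much argues for comparing them. It took experimental runs to identify the particular hazard, which is that Gibbs sampling with -mG can converge falsely on large datasets despite flat traces and good ESS. The evidence is limited and gives no direction of bias to correct for.

I would therefore remove -mG, useful as it would be, and say in your methods that differences among genera, including shell mineralogy, go unmodelled. Submit ten array jobs with the remaining settings. Plot all ten preservation curves together before pooling, and investigate any large mismatch with independent chains on the same ages. When the curves agree, extract times from each replicate separately, give each its own LiteRate run, and pool the converged rate samples at the end, trimming the buffers.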